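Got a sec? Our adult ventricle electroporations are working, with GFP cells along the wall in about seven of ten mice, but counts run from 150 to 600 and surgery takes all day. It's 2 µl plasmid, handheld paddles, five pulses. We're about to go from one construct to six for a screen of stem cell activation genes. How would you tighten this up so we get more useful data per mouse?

First check that you are reaching the cells you want to screen. Adult electroporation mostly labels the ependymal layer and appears to miss the sphere-forming stem cell lineage, even with a GFAP promoter, so real activators could score negative. Pilot Cre electroporation in three reporter mice, with tamoxifen-treated GFAP-CreERT2 reporters as positive controls, and count full-sized labelled spheres, ignoring tiny clusters. If only the controls give them, change methods.

If ventricle-contacting cells are your intended target, score proportions, so the fourfold range in counts matters less.

1. Fix one endpoint. I would use EdU-positive cells as a fraction of labelled GFAP/Sox2 cells at five to seven days, giving 50 mg/kg EdU daily, since these cells rarely divide. Score S100β or FoxJ1-positive cells separately. Try the markers on existing sections first, since 150 GFP cells may include very few precursors.

2. Build in a reference. Score neighbouring GFP-negative cells of the same type to account for each mouse's baseline, and keep a control vector group for electroporation effects. Mixing two colours won't give independent populations, because plasmids mostly enter the same cells.

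3. Standardise the injection, a likely source of your complete misses. Use endotoxin-free DNA at one concentration, around 2 to 5 µg/µl, deliver at 0.5 µl/min and wait two to five minutes before withdrawing. Check coordinates with dye in a couple of cadavers.

4. Mount the paddles at a fixed angle and spacing, with fresh gel and the positive electrode beside the target wall. Keep your working pulse settings and log the delivered current. Low current in a failed mouse suggests poor contact, while normal current points towards the injection.

5. Run in balanced blocks. Put all six constructs and the control into each session in random order, or split them over two days with a control on both. Six usable mice per group means about nine surgeries each, or 63 overall. A second person handling preparation and recovery will shorten the day.

Before committing, pilot the control against one known activator to see whether the effect is detectable and to set group sizes. If it isn't, you are missing your target cells, or 63 surgeries is too many, rank the constructs in cultured stem cells made quiescent with BMP4 and take the best two into mice, for example by Cre-dependent lentivirus in the SVZ of GFAP-CreERT2 animals.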